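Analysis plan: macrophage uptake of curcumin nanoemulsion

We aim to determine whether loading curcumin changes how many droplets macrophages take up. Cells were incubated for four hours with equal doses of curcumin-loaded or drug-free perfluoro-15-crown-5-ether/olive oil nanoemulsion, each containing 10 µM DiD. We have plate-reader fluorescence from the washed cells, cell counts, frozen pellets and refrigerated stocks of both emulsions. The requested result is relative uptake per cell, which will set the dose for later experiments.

First establish how bright each emulsion is without cells, expecting the curcumin formulation to be dimmer. Curcumin can lower DiD fluorescence in these droplets even though it absorbs near 425 nm, far from DiD's excitation. A raw ratio of cell signals could therefore suggest reduced uptake and prompt an unnecessary dose increase.

1. Confirm that the stocks share the same oil content, cosolvent and processing, since extra oil itself brightens DiD. Resuspend them and read triplicates neat and in twofold water dilutions to 1:16, at 644/665 nm and fixed gain.

2. Calculate R = (loaded − blank)/(drug-free − blank) at each dilution. Accept equal brightness only if R matches 1 within the variation between independent batches. Straight dilution curves are insufficient, because water leaves drug and dye together in largely intact droplets.

3. If brightness differs, calibrate each formulation separately. Where R is steady across dilutions, estimate relative uptake by dividing the loaded-to-control ratio of background-subtracted fluorescence per cell by R. Label this estimate provisional, because brightness may change inside cells, and check it by fluorine NMR of the pellets.

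4. Before further dosing experiments, repeat the comparison with DiR at 750/780 nm. This close homologue appears essentially unaffected by curcumin. Evidence for both dyes is limited and the mechanism is unknown, so our own ratios will decide the choice.

5. Assess fading separately after 72 hours at 37 °C. Calculate percent loss as 100 × (1 − warmed/refrigerated) from same-day readings. Either dye can fade.

6. Check settling by comparing top-layer droplet size and fluorine NMR signal before and after resuspension.

We will report raw and corrected uptake alongside R, and adjust the dose only for a difference that survives correction and the NMR check. Any change in composition will require a new paired comparison.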